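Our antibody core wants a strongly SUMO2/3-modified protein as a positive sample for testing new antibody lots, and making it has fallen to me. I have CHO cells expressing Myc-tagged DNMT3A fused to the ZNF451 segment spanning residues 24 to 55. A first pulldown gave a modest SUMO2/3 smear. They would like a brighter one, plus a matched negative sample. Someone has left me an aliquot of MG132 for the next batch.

Would blocking the proteasome buy me anything? It might if the modified fusion is being destroyed, but I have no sign of that. Meanwhile, this module needs two SUMOs, one to transfer and one behind the E2, and MG132 traps SUMO2/3 elsewhere. That probably explains why it can dim the smear. I will make the batch without it.

For the negative sample, I must disable both SUMO-interacting motifs. Leaving one intact could give real modification that the core mistakes for antibody background.

I will harvest after 24 to 48 hours of expression into cold detergent buffer containing 20 mM N-ethylmaleimide, capture Myc, and score SUMO2/3 signal over Myc signal against a noncleavable DNMT3A-SUMO2 standard. Four hours of 5 µM ML792 should remove the smear.

Support for skipping MG132 is slim and varies by lab, so spare wells will get drug or vehicle, with and without cycloheximide. A lower score with less free SUMO2/3 and steady total fusion would suggest depletion, provided the conjugates are not in the pellet.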